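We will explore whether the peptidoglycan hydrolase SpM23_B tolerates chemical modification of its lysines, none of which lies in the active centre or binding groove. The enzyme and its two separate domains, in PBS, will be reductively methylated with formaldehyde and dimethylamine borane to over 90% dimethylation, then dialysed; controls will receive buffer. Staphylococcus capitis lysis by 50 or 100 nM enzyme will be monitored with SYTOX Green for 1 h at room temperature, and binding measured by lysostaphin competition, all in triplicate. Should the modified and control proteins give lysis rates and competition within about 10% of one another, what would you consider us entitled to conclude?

One concern is that modifying nearly every lysine could damage the fold. Reductive methylation is usually gentle, though, adding only 28 Da per dimethylated amine, mostly at the surface. More importantly, misfolding would be an explanation for lost function, and you are supposing that function is retained. To hide substantial damage, the surviving molecules would need a closely compensating gain in both lysis and binding, which is unlikely. The unmodified remainder can't account for the result either, since over 90% dimethylation leaves very few wholly untouched molecules.

A second possibility is that saturated assays conceal a difference. That would matter if you compared only the final SYTOX signal, or used so much competitor that lysostaphin was fully blocked. You are comparing rates at two concentrations, however, so a faster rate at 100 nM than at 50 nM will show that the assay responds to active enzyme. Partial competition gives the same assurance for binding.

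The real limit lies in what the chemistry changes. Dimethyllysine is still an amine, with a pKa of roughly 10, so it remains almost fully protonated near neutral pH. You will have altered side-chain bulk and hydrogen bonding while leaving the protein's charge essentially intact. Unchanged activity is therefore what you would expect even if electrostatic attraction to the cell wall were essential.

You would be entitled to conclude that SpM23_B and its separate domains tolerate extensive lysine dimethylation, retaining their measured lytic and binding activities against S. capitis to within about 10% under these conditions. That fits their locations outside the active centre and groove, and argues against significant structural damage. It would not show that lysines or their positive charge are dispensable, or that other modifications would be tolerated. Testing charge would take acetylation, succinylation or substitution, with a folding check if activity then fell.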